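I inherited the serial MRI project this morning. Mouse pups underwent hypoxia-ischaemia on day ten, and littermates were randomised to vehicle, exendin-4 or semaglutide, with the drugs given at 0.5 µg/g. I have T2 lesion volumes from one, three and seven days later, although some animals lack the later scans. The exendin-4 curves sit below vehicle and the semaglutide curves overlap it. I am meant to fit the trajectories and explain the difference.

My instinct is to fit a mixed model and suggest poor brain entry. But why are scans missing? If semaglutide pups died, my later volumes describe selected survivors. I need deaths by arm first.

The scanner also cannot distinguish an inactive drug from protection offset by hypoglycaemia. At this dose semaglutide can lower an injured pup's glucose quickly and for a day or more, even where exendin-4 is tolerated. Randomising littermates does nothing about harm caused by the treatment.

So my main request is for glucose readings in all arms, before dosing and after 30 minutes, 2 hours and 24 hours. Healthy spares won't do, as they may cope better.

If glucose falls, I'll scan a new cohort given vehicle, 0.5 or 0.25 µg/g semaglutide once, each with or without oral glucose. I'll start at 2 mg/g and verify correction. Subcutaneous dosing can cause the same trouble, so changing route isn't enough. I'll also log temperatures back in the nest, since cooling could flatter the drug.

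Masking is still a hypothesis. Normal readings would send me to exposure and timing.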